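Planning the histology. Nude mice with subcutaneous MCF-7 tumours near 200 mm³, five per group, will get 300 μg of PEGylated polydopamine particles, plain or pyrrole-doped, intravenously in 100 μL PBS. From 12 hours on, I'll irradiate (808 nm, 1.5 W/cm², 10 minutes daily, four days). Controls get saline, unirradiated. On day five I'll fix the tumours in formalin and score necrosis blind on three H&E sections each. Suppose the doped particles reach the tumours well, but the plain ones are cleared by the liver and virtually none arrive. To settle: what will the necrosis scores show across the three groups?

The obvious reading is that necrosis will follow the particles. Doped polydopamine in the tumour absorbs strongly at 808 nm, and four sessions should leave broad coagulative necrosis. Tumours in the plain group, with virtually no absorber, should resemble the controls.

What could undo this is heating by the laser itself, since the plain group is irradiated and the saline group is not. That would require particle-free tissue to stay at roughly 45 °C or more for much of each ten-minute session. Pale skin and unpigmented tumour absorb weakly at this wavelength, however, and at 1.5 W/cm² I would roughly expect a rise from the low or middle thirties to around 40 °C. Such warming is unlikely to cause appreciable necrosis, even over four days. Particles held in the liver lie outside a beam aimed at the tumour.

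The obvious reading holds. The doped group should score high, while the plain and saline groups should score low and close together, showing mainly the patchy spontaneous necrosis of xenografts this size.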